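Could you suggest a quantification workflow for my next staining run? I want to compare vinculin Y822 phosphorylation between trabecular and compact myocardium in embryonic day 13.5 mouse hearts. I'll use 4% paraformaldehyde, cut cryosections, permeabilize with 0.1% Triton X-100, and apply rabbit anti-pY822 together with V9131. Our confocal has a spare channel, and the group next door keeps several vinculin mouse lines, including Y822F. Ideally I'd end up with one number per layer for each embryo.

Measure pY822 over whole cardiomyocytes in each layer, regardless of where V9131 stains. At this age you should expect strong phospho-staining, mostly as cytoplasmic spots, while V9131 picks out adhesions. Restricting the measurement to vinculin-positive pixels would remove much of what you want to compare.

Ask your neighbors for homozygous Y822F embryos of the same age, and stain their hearts alongside yours as the specificity control. Add single-stain slides for bleed-through and a no-primary slide for background.

Put alpha-actinin in the spare channel, using an antibody you can detect separately from the other two. Frame entire cells, keep acquisition settings constant, and inspect thin projections channel by channel and merged.

Draw filled regions around the myocytes, covering both cytoplasm and junctions. Set the pY822 threshold from the mutant sections, and retain spots above it even where the V9131 channel is dark. Skip pixelwise ratios, which won't give you the fraction phosphorylated.

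For your one number, sum the background-subtracted pY822 intensity above threshold and divide by myocyte area, separately for each layer of each embryo.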